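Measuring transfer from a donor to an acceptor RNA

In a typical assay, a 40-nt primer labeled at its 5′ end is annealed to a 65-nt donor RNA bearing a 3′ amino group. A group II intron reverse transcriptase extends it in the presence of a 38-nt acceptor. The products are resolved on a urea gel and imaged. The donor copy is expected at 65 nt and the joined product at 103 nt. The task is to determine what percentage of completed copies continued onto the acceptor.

Bands must be identified by sequence before they are counted. The amino group does not prevent jumps to another donor. Entry at its end gives about 130 nt, and internal entry can give 103 nt. Free primer starting at a donor end could yield 105 nt with no switch at all.

Confirm annealing on a native gel, and include no-acceptor and primer-plus-acceptor lanes. Measure the 65-nt band plus its non-templated additions (U), then each longer size region (I). Excise these regions, amplify without relying on acceptor sequence, and collect about 100 independent reads apiece.

Let c be the fraction of a region's reads that begin with a properly primed, completed donor copy. Let a be the fraction of all its reads that also continue into acceptor. Count molecules once, and state whether acceptor following a second donor copy qualifies. Then:

Percent switched = 100 × Σ(I × a) / [U + Σ(I × c)].

If every longer product completed the donor but half lacked acceptor, counting them all would double the answer. No general error size is known, and the formula is unvalidated, so cross-check against the no-acceptor lane.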